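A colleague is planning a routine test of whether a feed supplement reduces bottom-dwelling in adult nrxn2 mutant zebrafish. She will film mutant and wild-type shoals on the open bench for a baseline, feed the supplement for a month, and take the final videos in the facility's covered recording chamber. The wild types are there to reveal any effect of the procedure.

This design could make a useless supplement look like a cure. Enclosure by itself reduces or erases nrxn2 bottom-dwelling, while wild types show no evident change, so her controls would raise no alarm. She needs supplemented and unsupplemented shoals of both genotypes, each filmed exposed and enclosed in counterbalanced order, with the same tank and water depth. She should score all three depth zones and treat shoals as replicates. I recommend crediting the supplement only where it narrows the genotype gap relative to ordinary feed within the same setting.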